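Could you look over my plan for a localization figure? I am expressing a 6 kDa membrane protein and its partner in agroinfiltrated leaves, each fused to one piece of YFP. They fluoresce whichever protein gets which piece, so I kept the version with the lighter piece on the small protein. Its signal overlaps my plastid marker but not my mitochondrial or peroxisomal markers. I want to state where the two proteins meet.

These images arise wherever the tagged proteins manage to travel together. Either YFP fragment can obstruct a targeting signal, so two bright pairings can label different organelles, and the lighter tag is not necessarily safer.

Bring back the pairing you set aside. Image both against all three markers, making six mixes plus negative and single-fluorophore controls, and compare them side by side. Then move the small protein's tag to its other terminus and titrate the inoculum, starting near a total OD600 of 0.3. Report every pattern. One configuration cannot exclude mitochondria or peroxisomes.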